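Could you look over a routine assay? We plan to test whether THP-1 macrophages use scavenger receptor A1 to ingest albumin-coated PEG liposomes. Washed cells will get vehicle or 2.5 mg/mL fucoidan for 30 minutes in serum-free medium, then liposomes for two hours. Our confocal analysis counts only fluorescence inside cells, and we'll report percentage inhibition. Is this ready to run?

Surface sticking is the usual objection, but your analysis already excludes it.

The weaker point is that you measure a net outcome and assume the inhibitor pushes on it in only one place. An opposing action can erase or reverse the expected drop. Aminooxyacetate, for example, is meant to curb bacterial hydrogen sulfide production but can increase the gas, probably because it also inhibits enzymes that use sulfide up.

Your inhibitor has an opposing action too, although its mechanism is unknown. At your dose, fucoidan makes serum-free RAW 264.7 macrophages take up more protein-free polymersomes, across different surfaces. Whether THP-1 cells do this with liposomes needs checking. If so, your percentage could understate the receptor's contribution or miss it altogether.

Before running, add bare liposomes with and without fucoidan, since you can't assume the blocker is neutral. Match the dose and timing, keep serum out, and subtract cell-only background. Then divide the fucoidan signal by the vehicle signal for each liposome type in every biological replicate. A bare ratio near one would support your planned reading. If it exceeds one, interpret the coated ratio against it, and treat a flat coated response as possibly masked blockade.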